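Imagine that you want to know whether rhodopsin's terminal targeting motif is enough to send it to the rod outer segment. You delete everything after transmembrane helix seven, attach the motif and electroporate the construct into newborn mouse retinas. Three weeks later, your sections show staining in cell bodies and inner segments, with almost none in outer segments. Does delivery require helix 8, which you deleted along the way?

Pictures like these can arise because the cut also removed a lysine that helps anchor helix seven. The protein stalls in the endoplasmic reticulum, however good its motif. So before crediting helix 8, compare four versions: the bare truncation, lysine only, motif only, and lysine plus motif. Measure outer segment signal over whole-cell signal, subtracting background. Rescue only with both implicates the junction. Expect partial recovery, and include an untargeted membrane protein, because those reach outer segments by default. Anchoring is still an inference, so test a neutral residue in the lysine's place too.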